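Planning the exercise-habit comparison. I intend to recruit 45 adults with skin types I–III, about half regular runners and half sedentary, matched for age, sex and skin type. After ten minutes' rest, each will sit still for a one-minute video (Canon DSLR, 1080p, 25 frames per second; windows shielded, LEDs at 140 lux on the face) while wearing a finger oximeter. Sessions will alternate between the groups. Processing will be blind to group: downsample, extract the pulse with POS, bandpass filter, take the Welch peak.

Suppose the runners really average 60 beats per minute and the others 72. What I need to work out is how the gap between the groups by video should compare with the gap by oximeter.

Let's follow one heartbeat from the chest to the spreadsheet. It changes the blood volume in both finger and face. Fitness may alter the size and arrival time of those pulses, but both sites beat at the same rate, so a difference has to enter later.

At the face, most light returns without any pulse information, and only a fraction of a per cent varies with the beat. At 140 lux, could camera noise bury it? In one pixel it could, but we average thousands of skin pixels over 1,500 frames, in still people with light skin. Compression discards some colour detail, and downsampling loses mostly spatial detail that we don't need. POS then suppresses shared brightness changes. To shrink the gap by a quarter, noise would have to replace roughly a quarter of the readings with values unrelated to group, which is unlikely under these conditions.

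Next comes the filter, where a slow pulse could be left behind. Our means are 1.0 and 1.2 Hz, both above a usual lower edge of about 0.7 Hz. A runner in the low forties could be attenuated enough for the second harmonic to win, and one such doubling would move the runners' mean by about 2 beats per minute. That should be uncommon at a mean of 60, and an edge near 0.6 Hz gives us room.

Finally, Welch puts the peak in a frequency bin. Ten-second segments give steps of 6 beats per minute, but people's rates straddle the bins, so rounding largely averages out. Longer segments with zero padding reduce it further.

We should therefore expect the video gap to match the oximeter gap, with runners about 12 beats per minute lower and the methods agreeing to roughly 1–2 when averaged over the same minute.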